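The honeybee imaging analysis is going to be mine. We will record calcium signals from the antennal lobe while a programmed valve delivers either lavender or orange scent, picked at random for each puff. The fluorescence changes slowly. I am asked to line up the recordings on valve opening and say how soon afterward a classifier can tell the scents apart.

Slow signals and aligned trials would worry me if the bee's own state determined the event. Looking backward from a self-timed action can produce early decoding from a signal that forecasts nothing.

Here, though, the program sets the time and randomizes the scent, so ongoing activity cannot sort itself into my two classes. I'm also measuring a response after the event, which is a proper use of alignment.

I'll align to valve opening, test each frame on held-out puffs against shuffled labels, correct for multiple frames, and report when scent identity becomes detectable in the fluorescence.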